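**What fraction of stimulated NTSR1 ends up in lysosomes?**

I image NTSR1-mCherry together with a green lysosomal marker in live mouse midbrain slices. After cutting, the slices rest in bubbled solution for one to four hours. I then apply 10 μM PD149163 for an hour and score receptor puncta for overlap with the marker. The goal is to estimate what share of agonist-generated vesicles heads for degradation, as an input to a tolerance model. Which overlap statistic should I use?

Before choosing a statistic, make sure your agonist generated the vesicles you are scoring. Neurotensin is probably released when the tissue is cut, and receptors taken up then get a head start of hours toward lysosomes. They contaminate your fraction while leaving less surface receptor for PD149163 to act on. Overlap alone cannot tell the two populations apart.

Prepare new slices and let them recover and wait in 1 μM SR48692, which blocks NTSR1 reversibly. When each slice's turn comes, place it in warm ACSF without drug, capture both channels, and then start the agonist. Antagonist remaining in the tissue will not stop a clear response at your 10 μM dose.

Some spots will still be present initially. For each slice, divide the rise in marker-positive receptor puncta by the rise in all receptor puncta, and check that unstimulated slices show no comparable rise.

Treat this as an endpoint estimate, because lingering antagonist could distort rate constants in your model. The cleaner baseline is a qualitative observation, so verify it against slices prepared your current way.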